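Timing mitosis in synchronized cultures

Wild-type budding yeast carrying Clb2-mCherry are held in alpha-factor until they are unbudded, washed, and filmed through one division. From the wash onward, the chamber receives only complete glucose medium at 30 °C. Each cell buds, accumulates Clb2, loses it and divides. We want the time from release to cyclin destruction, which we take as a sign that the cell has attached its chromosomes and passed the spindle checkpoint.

Use the Clb2 decline as planned, and read it as normal passage through the checkpoint. That reading fails after a long arrest in a microtubule poison, when kinetochores reattach slowly and APC/C often switches on with Mad2 still localized. Here the wash removes a mating pheromone from G1 cells, which then build their spindles in plain medium. Mitosis is unperturbed, so no additional checkpoint reporter is needed.

1. Outline mother and bud together and average their fluorescence after subtracting background. This keeps movement of the nucleus into the bud from looking like degradation.
2. Smooth each trace and mark the beginning of its lasting fall, so that one noisy frame cannot set the time.
3. Measure the interval from release, and also from bud emergence, because cells differ in how quickly they leave the pheromone block.
4. Note separately any cells that never bud or fail to finish degradation, so that they do not distort the timing.
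5. Report the median and spread as the time of APC/C activation, which in these cells ordinarily follows completed attachment.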